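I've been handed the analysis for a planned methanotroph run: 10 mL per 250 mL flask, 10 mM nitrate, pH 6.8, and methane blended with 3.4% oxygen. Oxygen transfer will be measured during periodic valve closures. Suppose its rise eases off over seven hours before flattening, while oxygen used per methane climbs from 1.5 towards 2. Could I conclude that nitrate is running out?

That reading treats gas delivery as constant, although it comes from a small pool that is regularly isolated. Heavier withdrawals lower such a pool and weaken transfer from it, which can resemble a slowly developing shortage of something else.

The pool here is headspace oxygen. Both oxygen limitation and nitrate exhaustion raise the gas ratio, so I could end up blaming a perfectly adequate medium.

With so little oxygen in the feed, hours of rounding are expected even with ample nutrients, and falling headspace oxygen is a likely contributor. I couldn't conclude anything about nitrate from this curve alone. I'll add flasks with 20 mM nitrate at the same fill, plus 5 and 20 mL fills at the original concentration. Transfer limitation should make larger fills slow earlier and plateau lower. I'll blame nitrate only if adding more moves the bend.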